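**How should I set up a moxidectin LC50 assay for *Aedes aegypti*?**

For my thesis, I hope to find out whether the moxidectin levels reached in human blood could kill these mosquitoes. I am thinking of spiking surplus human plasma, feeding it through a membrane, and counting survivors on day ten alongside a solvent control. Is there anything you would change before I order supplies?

**Best answer:** I would change the meal. With ivermectin near the LC50, spiked human plasma understates the kill from whole blood in *Anopheles dirus* and overstates it in *An. minimus*, despite normal feeding and control survival. That pattern is unproven for your drug and mosquito, so import neither species' correction. If you need plasma, first divide a cohort between it and fresh blood at an identical concentration near your LC50, with solvent controls, and compare ten-day mortality in triplicate. Otherwise, order fresh, unfrozen whole blood and build your curve on that.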